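A drop of lizard blood can hold two kinds of parasite and still yield one spotless sequence trace. Certain primers made for Hepatozoon copy its relative Schellackia more readily, so the intended target goes unrecorded until someone tries a more specific test.

Single-cell RNA assays that add up several probes per gene also play favourites. Some probes contribute almost nothing, possibly because they bind poorly, and a gene saddled with them appears weakly expressed. In each case, the readout mixes what is present with what the chemistry prefers.

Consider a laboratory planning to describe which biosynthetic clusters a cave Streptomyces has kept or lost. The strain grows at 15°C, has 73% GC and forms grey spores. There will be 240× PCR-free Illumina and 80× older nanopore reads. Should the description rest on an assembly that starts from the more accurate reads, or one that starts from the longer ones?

Whichever data come first will largely decide what can be found. If they underrepresent some sequences, those may look nonexistent, however accurately the rest are read. The Illumina library, probably through compositional bias, can act like the choosy primers, and a tidy hybrid assembly can be as misleading as the spotless trace. Technical gaps would become a story about gene loss underground.

Start from the longer reads. At this GC content, short-read-first hybrids can shed whole clusters and upwards of a tenth of the genome. Evidence is limited, and other groups obtain nearly complete hybrids at 30–68% GC, so make the comparison for this strain. Assemble with Canu, polish with Pilon, align the DNA against a Unicycler hybrid, and annotate both. Describe a cluster as lost only when neither the long-read assembly nor the raw long reads contain it.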